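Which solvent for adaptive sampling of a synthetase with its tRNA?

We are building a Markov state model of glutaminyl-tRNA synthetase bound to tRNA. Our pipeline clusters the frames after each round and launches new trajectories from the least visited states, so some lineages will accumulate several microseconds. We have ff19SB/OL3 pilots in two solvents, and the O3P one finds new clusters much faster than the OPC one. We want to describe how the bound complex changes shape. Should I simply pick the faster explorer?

First find out what those clusters contain. With ff19SB/OL3, polarizable O3P can disorganize a protein in a few hundred nanoseconds, beginning around long loops, chain ends and metals. Every frayed structure looks new, so your pipeline would preferentially restart from damage.

Plot RMSD for the enzyme and tRNA individually, because the tRNA may look fine regardless. A narrow, shifted protein distribution may be relaxation, while a high, wide one is suspicious. Check per-residue fluctuations and metal distances, see whether principal component loadings concentrate at the termini, and look at the cluster representatives.

For production, keep adaptive sampling but use fixed charges. OPC needs checking too, since on your timescale it can break up interfaces and intricate RNA folds.

1. Return to the experimental structure and mark loops, tails, metal sites and tertiary contacts, especially at the tRNA elbow.
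2. Build ff14SB/OL3 in SPC/E alongside ff19SB/OL3 in OPC, each with its matching ions. The former binds more tightly and may better protect 2′-OH contacts.
3. Restrain structural metals, and provide 0.15 M salt and at least 10 Å of water padding.
4. After minimization, equilibrate while reducing restraints from the whole solute to heavy atoms, to backbone, to none.
5. Collect roughly four ordinary 500 ns trajectories per build before any adaptive rounds. OPC can run in NPT at 310 K using 4 fs steps and repartitioned hydrogen masses.
6. Compare interface hydrogen bonds between builds twice, once at under 3.0 Å and over 135°, and once at under 3.5 Å and over 120°.
7. Continue both builds, checking interface and tertiary contacts before every reseeding. Passing at 500 ns guarantees nothing later.

Evidence for interface loss in OPC is thin, so let the paired runs show whether your states depend on the model.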